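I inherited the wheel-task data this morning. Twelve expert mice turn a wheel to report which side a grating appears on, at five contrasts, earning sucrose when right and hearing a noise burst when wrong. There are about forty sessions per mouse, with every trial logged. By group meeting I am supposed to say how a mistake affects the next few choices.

Where do an expert's mistakes come from? Many could come from spells of ignoring the screen and turning one way. Pooled, those could read as repetition even if attentive mice switch. Cutting session endings would leave any mid-session spells in, so my main analysis needs engagement labels for each trial.

I'll fit each mouse a hidden Markov model whose states each have logistic contrast and bias weights, trying one to four states from several starts and choosing by held-out session likelihood. Steep psychometric curves and few easy errors identify engagement. I'll assign trials at posterior 0.8, then vary that.

Next I'll regress choice on session bias, contrast, and seven lags each of signed rewarded and error choices, built before splitting. I want engaged, disengaged and pooled weights, with intervals across mice and error counts. Negative error weights mean switching.

If error weights stay positive across lags, or repetition grows with consecutive errors, I'll suspect leftover contamination. I mustn't tune for switching, since its support is thin. Simulated mice with changing states but no history effects will show what my pipeline creates unaided.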